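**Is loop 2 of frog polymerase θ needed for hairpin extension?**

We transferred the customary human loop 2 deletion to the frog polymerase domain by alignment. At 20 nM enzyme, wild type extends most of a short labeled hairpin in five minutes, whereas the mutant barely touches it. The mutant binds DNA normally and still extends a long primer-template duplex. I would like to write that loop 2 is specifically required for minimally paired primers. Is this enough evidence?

**Best answer**

It is not enough yet. The customary deletion can take out a primer-binding arginine at the loop's boundary, numbered R2448 in the fish enzyme. Losing that one hinge residue can produce a severe hairpin defect even when the rest of the loop is unnecessary.

Your long duplex cannot separate these possibilities. A well-paired primer may tolerate a missing contact that a short hairpin depends on, so losing either hinge or body could give your pattern. Normal binding does not settle it either, because DNA can bind while the active site assembles poorly.

Build and test the following set together.

1. Map both of your endpoints onto a DNA-bound polymerase θ structure. Find the frog equivalent of that arginine, and mark any other nearby DNA contacts.
2. Delete only the disordered, variable interior, retaining all marked residues. Treat this as your main test of the loop.
3. Restore just the arginine to your existing deletion. If the alignment leaves no clear candidate, shorten the deletion from each end separately.
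4. Substitute alanine for the arginine with the loop intact, and do the same for any other suspect.
5. Assay these proteins, wild type and your original mutant on the hairpin over a thousandfold titration, such as 0.2 to 200 nM. Keep DNA and time fixed, and compare the enzyme concentrations giving equal extension.

An active interior deletion and add-back, together with an impaired point mutant, put the defect at the hinge. You would then report that the loop's body is dispensable on this hairpin. If hinge-sparing deletions are folded but remain weak, the body probably contributes, and its conserved residues should be mutated in combination because they can be redundant.

The evidence for single-residue rescue is narrow, so let these constructs decide for frog. Lesion bypass, cellular end joining and the other loops each require their own comparison.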